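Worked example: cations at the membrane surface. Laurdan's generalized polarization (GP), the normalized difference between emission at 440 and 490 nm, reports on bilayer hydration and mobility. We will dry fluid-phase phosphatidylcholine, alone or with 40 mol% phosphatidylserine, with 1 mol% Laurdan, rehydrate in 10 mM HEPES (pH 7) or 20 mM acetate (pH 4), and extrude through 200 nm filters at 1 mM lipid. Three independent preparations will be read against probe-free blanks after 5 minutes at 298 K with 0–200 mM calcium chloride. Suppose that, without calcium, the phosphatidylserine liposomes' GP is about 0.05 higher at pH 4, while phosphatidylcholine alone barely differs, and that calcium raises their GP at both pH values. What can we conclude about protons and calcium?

Both protons and calcium make the interface of the phosphatidylserine-containing bilayer less hydrated and less mobile, consistent with tighter packing.

At pH 4, some of the serine carboxylates are protonated, which reduces repulsion between headgroups. Water around Laurdan relaxes less, emission shifts towards 440 nm, and GP rises. Phosphatidylcholine remains zwitterionic at both pH values and so barely responds. Calcium screens the surface charge and binds phosphate and carboxylate groups, displacing water. Its effect at pH 4 shows that partial protonation leaves room for further ordering.

Could changing the buffer explain the pH difference? Acetate or acetic acid would have to order the membrane itself. However, a general effect of acetic acid entering the bilayer should also appear with phosphatidylcholine alone, which barely changes. A selective effect on phosphatidylserine is implausible, because only roughly 3 mM of the acetate is ionized, and the negative surface repels it. HEPES interacts only weakly with bilayers at 10 mM, and each calcium series is measured within one buffer. The shifts can therefore be assigned to protons and calcium.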